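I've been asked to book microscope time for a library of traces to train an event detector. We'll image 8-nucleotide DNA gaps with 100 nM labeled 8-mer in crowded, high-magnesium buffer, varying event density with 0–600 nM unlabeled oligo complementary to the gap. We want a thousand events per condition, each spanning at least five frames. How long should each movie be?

My quota counts only visits above a minimum length, and I'm controlling their supply with a rival for the site. Rivals may curtail visits as well as prevent them, possibly by displacement. If this oligo does, more events will miss the five-frame cutoff, and a booking based only on rarer arrivals will be too short.

At 100–600 nM, a complementary competitor can markedly lower dwell along with total binding, even with no toehold designed in. Since labs disagree, I'll book a pilot first: matched and single-mismatch oligos, separately, at 0, 100, 300 and 600 nM. I'll measure dwell, frequency and localizations, and check with faster frames. Then I'll fix the exposure to suit the shortest mean dwell, and divide a thousand by each condition's measured rate of qualifying events to get its movie length.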